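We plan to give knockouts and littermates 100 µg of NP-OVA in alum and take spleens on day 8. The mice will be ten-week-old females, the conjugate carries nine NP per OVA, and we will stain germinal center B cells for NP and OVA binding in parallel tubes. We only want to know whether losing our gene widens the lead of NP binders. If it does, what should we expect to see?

You are looking for a gain by the side that is already winning, so I first asked how much it has left to win. A share near its upper limit barely moves, however much the underlying advantage grows. That happens at around 19 NP per OVA, where OVA binders make up under 2% of germinal center B cells and a knockout with altered competition can look normal.

The masking requires competitors to be almost absent, though. At nine NP per OVA, NP binders lead while a sizeable OVA response remains, so the balance can move either way. If you are right, expect a higher ratio of NP to OVA binders in the knockouts. Run it as planned, and calculate that ratio for each mouse.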